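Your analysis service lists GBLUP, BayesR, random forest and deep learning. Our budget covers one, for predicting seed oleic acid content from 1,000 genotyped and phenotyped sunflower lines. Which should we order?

Order BayesR. Oleic acid in sunflower is usually governed by a major locus, the FAD2-1 mutation behind most high-oleic material, plus modifiers and smaller background effects. BayesR allows a few markers to have large effects while shrinking the rest, which suits that pattern, and 1,000 lines is a reasonable training set.

Standard GBLUP spreads the signal across the genome and tends to underfit a major gene. It becomes the better choice if your lines are all high-oleic or all conventional, so that the remaining variation is mostly small effects, or if you can have FAD2-1 genotype fitted as a fixed effect. Random forest is a reasonable runner-up, since it also concentrates on large loci and can beat GBLUP when they are few, with or without interactions. It handles many small background effects less well, so BayesR is the safer single order. Deep learning is unlikely to gain anything at this sample size.

Before ordering, plot a histogram of your oleic values. Separate clusters suggest that the major gene is segregating and support BayesR. Also check that your panel tags FAD2-1, and add a diagnostic marker if it doesn't.

Supply line means adjusted for trial and year, since temperature during seed filling shifts oleic content, and use selfed seed where possible because pollen affects it too. Ask for cross-validated accuracy with families held out, reported within the high-oleic and conventional groups as well as overall. Merely separating those groups can make a model look excellent.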